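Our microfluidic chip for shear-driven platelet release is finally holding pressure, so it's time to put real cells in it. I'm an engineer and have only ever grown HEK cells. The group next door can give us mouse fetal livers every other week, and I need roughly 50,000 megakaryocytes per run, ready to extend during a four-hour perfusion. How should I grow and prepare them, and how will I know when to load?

Grow them for four days with thrombopoietin (TPO), and load when the first cells start extending.

1. Dissociate three or four embryonic day 13.5 livers and strain at 70 µm.
2. Culture each in 5 to 10 mL DMEM with 10% FBS, antibiotics and 50 ng/mL mouse TPO. Unlike HEKs, the cells you want float.
3. On day 4, layer over 1.5% BSA above 3% BSA. Let them settle for 30 to 40 minutes without centrifuging, and keep the bottom fraction.
4. Wash gently and replate half with serum and half without, keeping TPO equal. Withdrawing serum can make more cells extend, apparently by holding them in the cell cycle's G1 phase. Results vary between labs, so compare extension and viability before choosing.
5. Check every few hours. Load when roughly 10% show protrusions, usually within a day.

Use your first prep to learn the timing. Prepare 100,000 large cells per run to cover losses, and load near the inlet with wide-bore tips, since they settle in syringes. Keep a static well to distinguish cell problems from chip problems.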